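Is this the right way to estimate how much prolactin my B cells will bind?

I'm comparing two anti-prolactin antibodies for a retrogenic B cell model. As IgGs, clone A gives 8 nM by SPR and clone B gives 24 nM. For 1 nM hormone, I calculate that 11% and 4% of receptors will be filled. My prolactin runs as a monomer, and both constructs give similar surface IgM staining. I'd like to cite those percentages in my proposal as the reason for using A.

Best answer: Putting the SPR constant into C/(C + KD) is the textbook route, but it assumes that surface IgM binds just as soluble IgG does. That can fail badly enough to reverse a threefold difference. Monomeric hormone and similar staining do not protect you, as an apparently weaker clone may retain antigen much longer on a cell.

Since both constructs already express, get the percentages from B cells. Label the receptors with a Fab and use an identical, tight intensity gate for A, B and an irrelevant receptor. Incubate with prolactin at concentrations running from below 1 nM up to a plateau. Give every tube the same rapid washes, then detect with an antibody to a separate epitope. With background removed, the 1 nM reading divided by the plateau is your retained occupancy.

Separately, load tagged prolactin, flood with untagged hormone, and fit an exponential decay above background. The half-life is 0.693/koff.

Propose whichever clone holds more at 1 nM, citing its half-life in support. Such reversals are thinly documented and unexplained, so treat A versus B as open until you have those curves.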